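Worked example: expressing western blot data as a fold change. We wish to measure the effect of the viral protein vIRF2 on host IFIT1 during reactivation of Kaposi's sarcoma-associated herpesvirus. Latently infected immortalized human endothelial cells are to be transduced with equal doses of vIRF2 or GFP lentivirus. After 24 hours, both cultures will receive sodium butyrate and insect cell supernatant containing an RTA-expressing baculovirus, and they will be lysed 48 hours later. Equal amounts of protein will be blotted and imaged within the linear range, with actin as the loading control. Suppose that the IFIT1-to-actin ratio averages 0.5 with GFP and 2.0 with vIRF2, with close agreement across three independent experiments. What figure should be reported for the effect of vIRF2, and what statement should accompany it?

Let's put the two ratios on the board. We have 2.0 with vIRF2 and 0.5 with GFP, and dividing gives 4.0. The signals are in the linear range, so that division is meaningful. Before labelling it, we should ask what else might raise IFIT1.

The reactivation mixture is a fair candidate. Baculovirus can stimulate innate sensing in mammalian cells, and butyrate changes the expression of many genes, including interferon-responsive ones. However, both cultures receive the same mixture for the same time, so its effect is already in our denominator of 0.5. To create the difference by itself, it would have to act about four times as strongly in the vIRF2 culture in all three experiments, for reasons unrelated to vIRF2. Nothing here suggests that. It remains possible that vIRF2 amplifies a response to the mixture, or acts by changing reactivation, but either would still be an effect of vIRF2 under these conditions.

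We might also wonder about actin, since lytic KSHV shuts down much host gene expression. To explain the result, actin would have to fall to a quarter in the vIRF2 lanes relative to the controls. It is an abundant, long-lived protein, and with equal total protein loaded, such a fall would be both unlikely and obvious on the blot.

So we report a fourfold increase, equivalent to a 300% rise or a log2 fold change of 2, with the spread taken from the three paired experiments. Our statement is: "In latently infected immortalized endothelial cells, 48 hours after reactivation with sodium butyrate and RTA-expressing baculovirus, vIRF2 transduction increased actin-normalized IFIT1 protein fourfold relative to identically treated GFP controls (three independent experiments)." We would need uninduced cultures only to make the further claim that vIRF2 does this without the reactivation treatment.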